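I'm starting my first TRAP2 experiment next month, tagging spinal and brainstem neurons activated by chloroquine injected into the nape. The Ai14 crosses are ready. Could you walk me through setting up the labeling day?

Plan on chloroquine followed by 4-OHT, keeping everything else uneventful.

1. Shave napes at least two days ahead, and habituate mice to handling, injections and chambers for three days.
2. That morning, dissolve 4-OHT in ethanol, mix into 1:4 castor:sunflower oil, and evaporate the ethanol, leaving 10 mg/ml. Protect it from light.
3. Inject 200 µg chloroquine in 50 µl saline intradermally, looking for a bleb. Give control littermates saline.
4. Film scratching for 30 minutes, then give both groups 4-OHT, 50 mg/kg IP.
5. Leave mice undisturbed and singly housed for six hours.
6. Perfuse after 10 to 14 days, collecting brainstem and cervical cord.

Pilot three mice per group first, and shift 4-OHT earlier if labeling is sparse. Scratching itself tags neurons, so add a collared group if you need to isolate itch.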